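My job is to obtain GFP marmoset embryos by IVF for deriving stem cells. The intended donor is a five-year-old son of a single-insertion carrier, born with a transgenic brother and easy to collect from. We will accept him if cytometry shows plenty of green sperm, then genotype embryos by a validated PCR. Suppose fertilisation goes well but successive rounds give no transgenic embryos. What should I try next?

Most people would suggest promoter silencing, but a silent gene would still show in our embryo PCR. The weaker link is earlier, where we accept a long-lived product as evidence that its source is present. Anything that can be released and picked up elsewhere will exaggerate where that source is. PET cell tracking suffers from this when dying cells shed their radioactive metal, which accumulates in bone and mimics cells settling there.

For me, GFP would be the metal and sperm the bone. The donor presumably has blood cells from his brother, acquired in the womb, and these might supply the protein, though nobody has established that. If so, more rounds of IVF, or sorting the brightest sperm, would only waste eggs.

The evidence is scant, but a non-carrier with a transgenic littermate can have around a third of his sperm pass a careful fluorescence gate. My next move is therefore to genotype the donor, ideally before we collect any eggs. Blood or untreated skin could simply report his brother. I will run PCR on sperm DNA with known positives and negatives, and on fibroblasts frozen, thawed and recultured for at least five days, including a host-gene control. If both are positive, the fault lies elsewhere. If both are negative, I will replace him with a male positive in both.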